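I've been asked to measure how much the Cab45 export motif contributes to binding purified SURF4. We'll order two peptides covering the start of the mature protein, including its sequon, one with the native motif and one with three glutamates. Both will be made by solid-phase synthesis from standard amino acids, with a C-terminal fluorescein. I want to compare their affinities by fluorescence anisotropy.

The main job is to titrate the same receptor preparation against both peptides under identical conditions, so that the motif is the only variable.

Is it really the only one? I'd doubt that if I were translating Cab45 with semi-permeabilized human cells. There, three glutamates between the cleavage site and the sequon stop the glycan from being added, although the signal peptide still comes off. Other acidic mutants can keep theirs, and labs don't all see the same thing. With material made that way, I'd check by PNGase F digestion and use Asn-to-Gln in both constructs unless the glycan survived.

But my peptides come off a synthesizer. Neither ever meets the glycosylation machinery, so both have a bare asparagine and are already matched. A digest would have nothing to remove, and Asn-to-Gln versions would control for nothing.

I'll order the two peptides as planned, hold their concentration low and constant, keep buffer and detergent the same throughout, and compare the binding curves directly.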